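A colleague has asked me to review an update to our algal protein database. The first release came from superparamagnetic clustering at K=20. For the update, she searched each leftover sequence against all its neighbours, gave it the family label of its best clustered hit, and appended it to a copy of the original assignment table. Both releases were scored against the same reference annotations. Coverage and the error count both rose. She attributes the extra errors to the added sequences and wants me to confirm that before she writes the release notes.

The usual reading blames extra errors on the newcomers, and it fails when everything has been reclustered at a larger K. Established clusters then gain edges, so their members can be reassigned or drop out, and they may contribute most of the increase. I need to know whether that could have happened here.

It could not. She appended rows to the original table, and the clustering was never rerun. Every old sequence has the same family label and is judged against the same reference. The change among shared sequences is zero, and none were lost, so the whole increase belongs to the additions. Her reading is right, and rebuilding the database in stages would do nothing to answer her question.

I'll simply subtract the old error count from the new one. Dividing that difference by the number of reference labels on the added sequences gives their error rate, counting both false positives and false negatives. I'll send her that rate alongside the coverage gain and tell her to go ahead with the explanation she proposed.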